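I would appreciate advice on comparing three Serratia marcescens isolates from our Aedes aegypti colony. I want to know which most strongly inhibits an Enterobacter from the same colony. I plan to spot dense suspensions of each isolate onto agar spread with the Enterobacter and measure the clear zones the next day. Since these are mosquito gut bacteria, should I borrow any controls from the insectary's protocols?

Ordinary plate controls will cover this. The extra control that matters in the insectary concerns drinking: female Aedes aegypti given concentrated S. marcescens in sugar survive longer with water alongside, and unequal gains can change how far apart two strains look. Feeding assays therefore call for groups with and without water. Your measurement takes place entirely on agar, with no mosquito drinking anything, so it has no such dependence.

Grow the three isolates to the same phase and adjust them to equal density. Pour plates of uniform depth and spread a standard amount of Enterobacter on each. Spot equal volumes of all three isolates and a sterile medium blank on every plate, spacing them well and varying their positions. Incubate the plates together.

Measure from the edge of each Serratia spot to the edge of the clearing, so that a spreading isolate gets no extra credit. Repeat with independent cultures on other days.

Run the plates as you planned, and rank the isolates by mean zone width on that medium.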